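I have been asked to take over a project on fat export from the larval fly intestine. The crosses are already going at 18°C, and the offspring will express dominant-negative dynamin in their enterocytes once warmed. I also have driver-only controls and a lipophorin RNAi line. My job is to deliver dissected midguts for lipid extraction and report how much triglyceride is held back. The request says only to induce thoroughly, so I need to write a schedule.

What catches my eye is that the block is dynamin, which serves more than export. It also supports some delivery to the plasma membrane, so prolonged inhibition might cut uptake. That mechanism is untested, but the pattern matters regardless: droplets rise within 3 hours, are abundant at 6, and are much depleted at 24. Giving GAL80ts a whole day to release could erase the difference I am meant to measure.

I will pencil in 6 hours. Since that figure comes from qualitative second-instar imaging, I will first stain our larvae and warmed controls at 0, 3, 6, 9, 12 and 24 hours, then adopt the earliest time resembling the lipophorin line.

For collection, I will rear them cool until almost the right stage and stagger transfers onto 29°C food, so slow dissection does not lengthen anyone's induction. Spare guts will set the internal standard amount, and polar lipid will be my denominator. I will also stain siblings. If they look lean, my first move is to sample sooner.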